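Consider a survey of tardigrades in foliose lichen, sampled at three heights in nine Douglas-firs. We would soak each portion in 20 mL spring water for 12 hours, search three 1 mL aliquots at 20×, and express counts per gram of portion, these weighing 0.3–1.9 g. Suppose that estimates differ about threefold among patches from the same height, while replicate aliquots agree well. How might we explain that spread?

Let's start with the water, since we give 20 mL to portions that differ sixfold in mass. Lichen takes up roughly one to three times its dry weight, so the smallest portion holds under 1 mL and the largest about 2–6 mL. If the animals enter the free water and we still multiply by 20 mL, we overestimate heavy portions by roughly 10–40%. Pulling the other way, a crowded portion may trap more animals among its lobes. To explain the spread, though, recovery would have to fall by about two thirds, which is unlikely if everything is submerged and mixed alike. We still have at least 14 mL or so free, and rehydration takes minutes to hours against our 12-hour soak.

Next we check the counting. We search 15% of the suspension, so an illustrative 200 animals per gram gives about 9 animals from the smallest portion and 57 from the largest, with errors of roughly 33% and 13%. Chance could readily give threefold differences if we found only a handful, but then our aliquots would usually disagree as well.

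So we would read the spread mainly as real patchiness. Tardigrades disperse passively and breed locally, so patches at one height can differ severalfold through colonisation history, lichen species, food and how long they stay damp. Agreeing aliquots show that we measured each suspension consistently, and give us no reason to expect patches to match. We can keep the method and judge any height effect against this variation among patches within trees.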